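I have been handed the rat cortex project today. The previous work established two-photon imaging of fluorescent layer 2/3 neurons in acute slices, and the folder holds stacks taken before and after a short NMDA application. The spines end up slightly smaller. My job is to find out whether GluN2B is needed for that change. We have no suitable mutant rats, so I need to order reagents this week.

These images record volume because a smaller spine holds less fluorophore. In juvenile mouse CA1, the shrinking starts with agonist binding to GluN2B and runs through its tail, with no need for ion flow. If cortex works similarly, my first instinct, Ro 25-6981, would fool me. It binds the amino-terminal domain and can remove half the current while the spines shrink as usual. Ifenprodil shares that site.

I need competition at the glutamate site, so I will order conantokin-G. I will give 2 µM or vehicle for 40 minutes before recording and keep it flowing through a 30-minute baseline, our NMDA pulse and another hour. Then I will compare background-subtracted, brightness-corrected fluorescence relative to baseline at 50–60 minutes, counting rats as replicates.

I cannot assume that the mouse mechanism carries over, so I will check that D-APV prevents shrinkage and MK-801 spares it. If MK-801 prevents it, Ro 25-6981 becomes worth trying. If the peptide does nothing, I will verify that it inhibits isolated NMDA responses before believing the negative.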